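Something made rapidly can remain scarce if it is also removed rapidly.

Autophagy, the cell's recycling process, both generates and consumes the marker LC3-II. In cells already recycling heavily, a drug that stimulates the process can lower the marker, making an active drug look useless.

In yeast, fresh histones bring an acetyl mark to repaired DNA, yet the mark may show no increase. Enzymes probably remove it almost on arrival, since inhibiting them exposes a temporary rise.

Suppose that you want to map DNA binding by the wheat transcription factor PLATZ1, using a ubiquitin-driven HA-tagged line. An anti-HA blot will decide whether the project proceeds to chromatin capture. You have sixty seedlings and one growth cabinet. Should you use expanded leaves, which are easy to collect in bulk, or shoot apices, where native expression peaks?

Choosing by bulk assumes that steady production guarantees a supply everywhere, although local destruction can empty the pool. Like LC3-II and the histone mark, leaf PLATZ1-HA seems to be cleared quickly, probably by proteasomes. A blank could cancel a feasible project. Unlike the yeast assay, yours needs no routine inhibitor, because the protein accumulates unaided in apices and young stems.

1. Dissect apices with their unelongated nodes at about four leaves, sparing siblings for seed.
2. Confirm a 32 kDa band against nontransgenic apices before attempting capture.
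3. Investigate transcript-positive blanks by incubating the line's leaf protoplasts with 50 µM MG132 or DMSO for zero, two and four hours. Look for an inhibitor-dependent band.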